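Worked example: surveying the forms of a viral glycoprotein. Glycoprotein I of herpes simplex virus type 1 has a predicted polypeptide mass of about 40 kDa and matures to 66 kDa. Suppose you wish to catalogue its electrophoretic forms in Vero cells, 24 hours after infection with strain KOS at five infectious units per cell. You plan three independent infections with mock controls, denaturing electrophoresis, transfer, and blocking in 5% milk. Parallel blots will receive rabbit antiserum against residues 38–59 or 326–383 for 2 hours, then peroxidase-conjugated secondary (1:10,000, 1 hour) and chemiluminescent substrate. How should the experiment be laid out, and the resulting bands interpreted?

Your blot reports wherever rabbit IgG sticks, so consider what would appear without gI. A cross-reacting host protein should usually show in the mock lanes, whereas a viral or infection-induced protein would not. However, it would have to react with antisera against two separate regions of gI to mislead you on both blots, which is unlikely.

HSV-1 also makes an Fc receptor, gE with gI, that binds rabbit IgG regardless of specificity and could affect both blots. That binding depends on folded protein, so little should survive boiling in SDS with reducing agent. Preimmune serum will check this cheaply.

Run each infection beside its mock, fully reduced and equally loaded, with size markers, on parallel blots for both antisera and preimmune serum. Include untreated, Endo H and PNGase F aliquots, and take several exposures.

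Infection-specific bands seen with both antisera but not preimmune serum can reasonably be read as gI. Expect a broad, largely Endo H-resistant mature band near 66 kDa and a faster, sensitive precursor. PNGase F may not reduce them to 40 kDa, because O-linked sugars and phosphates remain. Larger shared bands suggest further modification or complexes. Bands seen with only one antiserum may be fragments, forms with a masked epitope or cross-reactions, and a gI-null virus would settle their origin.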